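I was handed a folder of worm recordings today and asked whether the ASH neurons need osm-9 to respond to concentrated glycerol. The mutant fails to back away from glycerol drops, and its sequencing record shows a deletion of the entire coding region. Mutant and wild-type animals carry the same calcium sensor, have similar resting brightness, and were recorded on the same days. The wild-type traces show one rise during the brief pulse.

These traces arise when calcium enters the stimulated neuron and brightens the sensor, so they reflect whatever signaling machinery the mutant retains. With a promoter allele, that might include some of the protein under test, and I would need a null alongside it. But this strain has no coding region left, so I already have my null. I will go ahead with the ordinary comparison, calculating (peak − baseline)/baseline for each animal and comparing genotypes. A lost response will support a requirement for OSM-9, and anything remaining must come through another route.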